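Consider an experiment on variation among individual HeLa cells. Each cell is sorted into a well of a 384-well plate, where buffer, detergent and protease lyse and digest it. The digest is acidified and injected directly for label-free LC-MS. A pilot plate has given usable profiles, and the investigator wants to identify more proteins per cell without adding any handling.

Include fresh dithiothreitol (DTT), starting at 1 mM, in the digestion mix, and omit alkylation. Without a reductant, cysteines remain in disulfides or oxidize, and their peptides go unidentified. DTT keeps them reduced, and prompt acidification to about pH 2 then preserves the free thiols. Search with fixed carbamidomethylation turned off, or these peptides will stay hidden.

The gain may approach a fifth more precursors and a tenth more proteins. Results differ among laboratories, so compare size-matched cells with and without DTT on one plate, with match-between-runs disabled.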